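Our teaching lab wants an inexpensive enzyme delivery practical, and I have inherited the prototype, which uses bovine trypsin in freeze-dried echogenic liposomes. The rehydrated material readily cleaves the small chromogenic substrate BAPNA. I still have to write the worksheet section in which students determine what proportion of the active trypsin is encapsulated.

I should add excess soybean trypsin inhibitor to intact liposomes and calculate 100 × inhibited rate/untreated rate. BAPNA may reach enclosed trypsin, making a before-and-after lysis comparison read low, whereas a protein inhibitor should stay out. The apparently failed inhibition is therefore my measurement, provided that it withstands extra inhibitor and disappears when detergent goes in first.

I am borrowing from tPA work, where results vary, so I will test this myself alongside free trypsin. If lysis adds activity beyond detergent's effect on free enzyme, my ratio may underestimate loading.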